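After prolonged molybdenum starvation, in Mo-depleted medium with vanadate, *Azotobacter vinelandii* lacking both alternative nitrogenases (ΔvnfDGK ΔanfDGK) reduces acetylene to ethylene about as fast as its parent. It also makes the same proportion of ethane, roughly 0.6% of the ethylene. It looks like an obvious negative control, since its remaining nitrogenase, NifDK, normally needs Mo, but plan for parent-level output. Ethane alone does not show that Vnf or Anf proteins are at work.

The depleted mutant accumulates abundant NifDK, whereas the parent has little. One possible explanation for the activity is that NifDK takes up the vanadium cofactor, FeV-co. Trace Mo in ordinary NifDK could contribute, although the ethane and very low cellular Mo argue against that being the whole explanation.

To check your own strain, measure ethylene and ethane from mutant and parent in 1 µM vanadate, with and without 1 µM Mo. Include cell-free blanks and a ΔnifDK culture. Expect only about 1% ethane even from depleted ΔnifDK, which relies on alternative nitrogenases. The following procedure works.

1. Confirm the deletions by PCR, and immunoblot derepressed cells for NifDK, VnfK and VnfG.
2. Prepare nitrogen-free medium with 1 µM vanadate and no molybdate. High-purity reagents and acid-washed glass still leave about 2–4 nM Mo. To take it below ICP-MS detection, incubate with Mo-starved wild-type cells for an hour. For ammonium medium, then add 28 mM ammonium acetate and incubate another hour. Centrifuge and filter into polypropylene.
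3. Cells store Mo, so passage strains at least three times in depleted ammonium medium. Wash, then derepress in depleted nitrogen-free medium for 8 hours at 30°C, starting at OD600 0.3. Check cellular Mo by ICP-MS.
4. Shake 5 mL of culture with 1.5 mL acetylene in a sealed 26 mL vial for 30 minutes at 30°C.
5. Inject 500 µL of headspace onto Porapak N (50–80 mesh) at 60°C to measure both gases. Before reporting no ethane, confirm that you could detect the expected amount.

With 1 µM Mo, mutant and parent both make about eight times as much ethylene, and no detectable ethane. Whether the depleted mutant's activity persists without vanadium, supports growth on N2, or occurs in other species is not established, so check any comparable mutant before using it as a control.

If your depleted mutant is at background while its parent is active, it can serve as a negative control under those conditions. If it is active, do not use it as a blank, and do not assign ethane to Vnf or Anf proteins without other evidence.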